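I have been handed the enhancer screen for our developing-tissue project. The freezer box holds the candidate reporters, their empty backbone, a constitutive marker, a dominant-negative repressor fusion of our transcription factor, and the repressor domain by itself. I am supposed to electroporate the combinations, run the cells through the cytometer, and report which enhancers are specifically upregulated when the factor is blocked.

Nothing in this box is an enhancer that works in the tissue yet has no connection to our factor. I need one, because the fusion might push up unrelated reporters too, perhaps two- to fourfold. Comparing with the repressor domain would leave that in every result, and the empty backbone will probably sit too near zero to expose it.

So I will first clone enhancers from unrelated cell types into our backbone and check that I can count their signal. They go through both effectors beside the candidates, along with known induced and repressed reporters. I will plan about four biological replicates and two independent runs.

My readout is the percentage of marked cells expressing each reporter. F is its mean with the fusion over its mean with the repressor, and S is F(candidate) / F(reference). A hit needs a significant increase and S convincingly above 1 in each run. Anything that just keeps pace with the references gets recorded as indistinguishable from background.

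I cannot borrow a fixed threshold, since the expected range comes from only one system. My references will tell me ours.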